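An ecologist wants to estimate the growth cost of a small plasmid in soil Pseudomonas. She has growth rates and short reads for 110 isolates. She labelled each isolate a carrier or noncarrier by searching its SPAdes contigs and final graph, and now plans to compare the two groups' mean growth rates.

Both searches behind her "noncarrier" label lie downstream of graph simplification. Reads become a graph, simplification deletes sequence, and contigs follow from what survives. A fully sequenced plasmid can therefore vanish from both outputs, putting carriers in her comparison group. Only the reads precede that deletion.

She should therefore map each negative's reads to its assembly plus the plasmid. A carried plasmid contributes reads along its length, so covered bases divided by plasmid length should approach one, and median plasmid depth over median chromosomal depth should resemble that of confirmed carriers. She should relabel such isolates before comparing growth.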